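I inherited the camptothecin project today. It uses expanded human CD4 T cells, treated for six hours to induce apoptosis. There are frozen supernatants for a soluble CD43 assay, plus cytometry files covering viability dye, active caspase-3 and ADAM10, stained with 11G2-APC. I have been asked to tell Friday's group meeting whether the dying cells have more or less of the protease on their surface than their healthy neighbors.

What would dim staining mean here? These cells will expose phosphatidylserine, which is thought to bring the disintegrin domain too near the membrane for 11G2 to bind. I could lose nearly all the signal while the enzyme keeps cutting. That explanation rests on simulations and inhibitor work, so I cannot assume the protein stays put either.

Would the supernatants settle it? They would not, since CD43 release reflects activity, even with a GI254023X control.

What I need most is an independent measure of surface protein. I will sort intact cells by annexin V, verify caspase status, and treat equal numbers with impermeant biotin on ice. After quenching, lysis and streptavidin pull-down, I will blot mature ADAM10 under denaturing conditions. An unbiotinylated sample will reveal nonspecific capture, and a cytosolic protein will reveal leakage.

Then I can compare background-corrected apoptotic-to-live ratios from the blot and from 11G2. If both fall together, I will favor surface loss. If 11G2 falls much further, I will favor masking. Friday's slide will read "11G2 epitope accessibility" and leave abundance open.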